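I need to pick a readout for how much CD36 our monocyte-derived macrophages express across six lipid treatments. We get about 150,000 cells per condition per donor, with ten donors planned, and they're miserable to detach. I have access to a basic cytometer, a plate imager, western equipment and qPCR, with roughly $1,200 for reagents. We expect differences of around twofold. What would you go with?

I'd use immunofluorescence on the plate imager. It avoids detachment, needs few cells and should comfortably resolve a twofold difference, provided the imager can pick out individual cells.

1. Seed monocytes directly into black, clear-bottomed 96-well plates at about 25,000 per well, then differentiate and treat them there. Four wells per condition leaves about 50,000 cells for controls or RNA. Keep each donor on one plate and fill the edge wells with PBS.
2. Fix in 4% formaldehyde for 10 to 15 minutes, then block with Fc block and serum from the secondary antibody's host.
3. Stain two wells without detergent for mainly surface CD36, and two with 0.1% saponin throughout for total CD36. Lipids can move the receptor inside, so the two may disagree.
4. Use a monoclonal validated for imaging, titrated over roughly 1 to 10 µg/mL, with a far-red secondary to limit autofluorescence. Add DAPI and a whole-cell stain for segmentation.
5. Image at least 500 cells per well at fixed exposure. Take the median background-subtracted integrated intensity per cell, and record area too, since lipid loading changes cell size.
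6. Analyse log intensities with treatments paired within donors, so your n is ten.

Allow roughly $450 for the primary, $400 for the secondary, stains and block, and $200 for plates, leaving $150 spare. Pilot one donor first, including no-primary controls for each treatment and 1 µM rosiglitazone for 24 to 48 hours, which should raise CD36. If you use oxidised LDL, add it briefly on ice to control cells before fixation to check that it doesn't mask your epitope.

A western on cells lysed in the well is my fallback if imaging background is too high, though twofold changes need careful quantification. Flow is better if you need several markers per cell, but detachment risks losing the most adherent cells. Use qPCR afterwards if you want to know whether the change is transcriptional.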